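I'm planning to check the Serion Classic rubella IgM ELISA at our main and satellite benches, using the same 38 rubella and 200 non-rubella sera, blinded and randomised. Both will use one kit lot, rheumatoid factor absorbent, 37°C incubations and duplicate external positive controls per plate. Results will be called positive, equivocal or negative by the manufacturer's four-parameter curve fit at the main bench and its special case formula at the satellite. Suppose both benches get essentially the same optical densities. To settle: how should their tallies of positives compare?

With the optical densities essentially equal, the only thing I can see separating the benches is where each calculation puts its cut-offs. The four-parameter method corrects the readings using the kit's standard serum, converts them to antibody activity on the lot's curve, and compares that with the equivocal range. The special case formula works directly in optical density, multiplying the standard serum's reading by manufacturer-supplied factors to obtain the boundaries.

Could those routes classify sera differently enough to matter? The curve is monotonic, so both rank the sera identically, and a threshold in activity corresponds to a threshold in optical density. Both are also anchored to the same standard and are intended to reproduce the same decision limits. The curve's shape matters for quantifying a strong positive, but hardly for calling it positive. Rounding or slightly different run correction could shift a boundary a little, affecting only sera within that narrow sliver. A sizeable change in the tally would need many sera crowded there, whereas I would expect most rubella sera well above it and most others well below. Any cross-reactive or very early sera would give the same misleading result at both benches.

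I therefore expect the tallies of positives to be the same or very nearly so, with perhaps one or two borderline sera moving into or out of the equivocal category, and essentially the same sensitivity and specificity. The plan is sound as it stands, provided both benches use that lot's constants and count equivocal results the same way.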